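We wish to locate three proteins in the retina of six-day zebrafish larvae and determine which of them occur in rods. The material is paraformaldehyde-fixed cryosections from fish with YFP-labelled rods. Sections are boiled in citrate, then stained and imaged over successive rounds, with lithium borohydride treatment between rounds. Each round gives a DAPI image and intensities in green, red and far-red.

A pixel collects light from everything that emits in its channel. Its intensity is therefore approximately

I = B + sR + A + C,

where B is background, R is the original reporter signal, s is the fraction surviving treatment, A is antibody signal, and C is carryover from earlier rounds.

Reading I − B as staining requires both sR and C to be zero. Boiling can bring s near zero for GFP, but YFP and DsRed can survive both heat and borohydride. A green rod is thus compatible with A = 0. In cells without reporter, R is zero and this ambiguity disappears. The procedure follows from isolating A.

1. Establish whether sR vanishes. Image unstained sections before and after the exact treatment at the staining exposure. A treated non-transgenic sibling supplies B. You cannot borrow a value for s, because the evidence is qualitative and differs between laboratories.

2. Unless only B remains, measure where R is negligible. Leave green to YFP in every round and detect targets in far-red, or use non-transgenic siblings. This step matters most. A fully quenched GFP would free its channel, with anti-GFP restoring the marker in the final round.

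3. Remove C. Apply lithium borohydride at 1–2 mg/ml for 30 minutes under white light, then image again. It bleaches CoraLite dyes but may only reduce Alexa Fluor 488 and 647. Alexa Fluor 555 needs 20–30 minutes in citrate at 60°C. Test each dye, and put weak targets first and persistent labels last.

4. Tie A to one target and one location. For primaries sharing a host, use secondaries only in round one and direct conjugates thereafter. Align the rounds on DAPI.

5. Confirm that A depends on the primary. Accept rod expression when a validated antibody gives signal in a separate channel or non-transgenic tissue, and that signal disappears in genotype-matched sections without primary.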